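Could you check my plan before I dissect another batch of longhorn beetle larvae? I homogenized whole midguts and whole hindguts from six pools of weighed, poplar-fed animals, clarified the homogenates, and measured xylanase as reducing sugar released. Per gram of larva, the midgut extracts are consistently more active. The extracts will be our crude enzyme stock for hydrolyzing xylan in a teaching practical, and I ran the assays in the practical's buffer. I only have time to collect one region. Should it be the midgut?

A homogenized gut segment contains enzymes from both its wall and its contents. That matters when you ask where swallowed wood is digested, because midgut wood lies inside the peritrophic membrane, where enzymes held in the epithelium probably cannot reach it. For that question, you would assay contents and wall separately.

Your extracts, however, are going into test tubes of xylan. Any enzyme you extract can reach that substrate, wherever it sat in the larva. Whole segments measure the yield you care about, so go ahead with the midgut.

Confirm the choice with your existing data. Multiply each blank-corrected rate, in µmol of reducing sugar per minute, by extract volume divided by assayed volume, and divide by the pool's body mass. Compare the two regions within each pool.

Then collect whole midguts, homogenize them cold, and clarify them as before. Keep the walls in, since discarding them could waste useful enzyme. Test a stored aliquot before the class, and choose a dilution that releases sugar steadily throughout the students' incubation.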